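Glass-fibre strips are meant to separate plasma from a drop of blood so that its proteins can be measured. The plasma zone looks uniform, but much more protein is recovered beside the red cells. Nobody knows why, and analysts must cut at a consistent distance from that edge.

Fly geneticists face something similar when measuring how much developing wing tissue is occupied by slow-growing mutant cells. Coverage is lower in males, also for unknown reasons, so a male-heavy batch can suggest that the mutants are losing ground. In both cases, uneven material and inconsistent sampling combine to manufacture a difference.

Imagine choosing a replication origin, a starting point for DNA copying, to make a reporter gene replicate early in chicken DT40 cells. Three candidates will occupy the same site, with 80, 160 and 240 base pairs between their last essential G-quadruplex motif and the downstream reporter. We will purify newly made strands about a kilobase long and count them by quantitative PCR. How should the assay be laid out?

The candidates differ in geometry, so one convenient sampling spot would not be equivalent in all three, and local variation would enter the ranking. The motif is our red-cell edge, and the short stretch amplified is our cut piece. A single stretch in the reporter would lie closest to the motif in the shortest candidate, giving it an unearned advantage. As with comparing flies of one sex, we need to hold that variable constant.

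Although the strands are long, their signal can change about twofold in under 200 base pairs, an estimate too lightly tested to serve as a correction. Use three primer pairs, centred 250, 170 and 90 base pairs into the reporter, respectively, so that each lies 330 from its motif. Calibrate each on genomic DNA from its own line, normalise to a strong natural origin, and compare at least two independent clones per candidate.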